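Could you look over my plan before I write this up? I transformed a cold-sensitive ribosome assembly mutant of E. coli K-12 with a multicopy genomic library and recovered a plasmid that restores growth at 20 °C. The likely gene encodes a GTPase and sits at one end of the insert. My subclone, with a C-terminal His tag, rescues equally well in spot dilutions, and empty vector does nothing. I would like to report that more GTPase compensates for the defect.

You first need to test the normal GTPase, which neither plasmid may encode. If the insert ends before the stop codon, translation runs into the vector and adds foreign residues. Your His tag also extends the protein, so both plasmids could rescue through an altered C terminus.

1. Sequence both insert–vector junctions and locate the native start and stop codons. If the frame enters the vector, translate to the first stop and list the residues lost and gained.
2. Amplify the complete gene from wild-type DNA, with its own promoter and downstream sequence, and clone it untagged into the same vector. This is the deciding construct.
3. Spot it beside the library plasmid, His subclone and empty vector on the same plates at 20 °C.

Comparable rescue supports your conclusion. If the untagged gene fails, keep the candidate. Rebuild the exact library variant and compare it with the full-length protein carrying an unrelated tail, using identical flanking sequences. Rescue by both would indicate that changing the terminus is what matters. For now, claim only that the tagged construct is sufficient.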